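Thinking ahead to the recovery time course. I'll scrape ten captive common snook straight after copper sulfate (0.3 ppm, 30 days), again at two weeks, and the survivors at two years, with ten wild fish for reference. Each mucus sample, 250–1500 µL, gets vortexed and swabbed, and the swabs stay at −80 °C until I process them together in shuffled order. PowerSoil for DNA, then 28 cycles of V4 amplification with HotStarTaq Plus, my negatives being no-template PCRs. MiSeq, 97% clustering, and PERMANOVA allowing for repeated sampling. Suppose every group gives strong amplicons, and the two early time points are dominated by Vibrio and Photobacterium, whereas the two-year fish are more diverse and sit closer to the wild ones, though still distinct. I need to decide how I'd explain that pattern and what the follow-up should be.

Your no-template PCRs won't reveal DNA from the extraction kit, so contamination deserves a thought. To produce this pattern, though, it would have to supply a substantial share of reads in particular groups. Strong amplicons at 28 cycles argue against that, shuffled processing spreads the background across groups, and Vibrio and Photobacterium are expected on marine fish. Add blank swab extractions, but I wouldn't expect them to change the picture.

A Vibrio cell in freshly scraped mucus is still warm and fed, and can keep dividing until frozen. Taking over a sample would require several doublings, roughly hours, so a few minutes of handling won't do it, especially on ice. At −80 °C growth stops, and its DNA should keep well for two years.

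Its life on the fish matters more. A month of copper may remove competitors and alter the mucus, and scraping then opens fresh surface, both favouring fast colonisers. But tank water, feed and host stress can favour the same organisms, and over two years the fish ages and its tank community matures. Those effects could be large enough to matter when assigning a cause.

I would report a real shift from an opportunist-dominated community, persisting at two weeks, to a more diverse, more wild-like one. That is consistent with recovery after disturbance, with continued captivity plausibly explaining the remaining gap. Check that the shift holds within the survivors' own samples. To establish copper's part, follow treated and untreated captive fish in separate tanks from a pretreatment baseline, adding water samples, time points over the intervening months, and some previously unscraped fish at two weeks.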